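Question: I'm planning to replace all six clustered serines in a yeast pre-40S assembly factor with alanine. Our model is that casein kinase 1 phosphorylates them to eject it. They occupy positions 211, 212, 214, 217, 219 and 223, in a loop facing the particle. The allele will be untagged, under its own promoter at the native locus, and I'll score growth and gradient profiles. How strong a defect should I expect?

Best answer: People usually worry about plasmid overexpression flooding the free fractions, but your native-locus design avoids that.

I'd think harder about rewriting an entire segment that could both receive a signal and make a contact. Damage needn't accumulate with each edit, since later edits can remove whatever was obstructing the protein. You see this pattern when receptors are displayed on yeast: cutting off a further greasy stretch can improve display, probably because it was trapping the protein inside the cell.

Your obstruction would be a loop that holds on but can no longer be told to let go. A few alanines could create that state, while six could spoil the hold as well. You might therefore see no defect and discard a correct model.

A full alanine mutant can show normal growth, release and RNA processing even when a triple mutant fails at all three, probably because looser binding bypasses the kinase. That's known from one factor, so I can't give you odds.

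Build S211A/S214A/S217A now, since that spacing suits casein kinase 1. Add the 211/214 and 214/217 pairs, the triple plus 212, and a triple glutamate. Test them beside wild type and your six-alanine strain. A real block should increase the bound fraction and stall maturation, and the glutamates should relieve it, though mimics sometimes fail.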